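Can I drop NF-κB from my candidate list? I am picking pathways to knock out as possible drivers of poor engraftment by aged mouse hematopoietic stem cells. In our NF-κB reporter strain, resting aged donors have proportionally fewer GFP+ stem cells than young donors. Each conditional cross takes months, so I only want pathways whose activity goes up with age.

Keep it for now, because that percentage can shrink while activity grows. The reporter may overlook mild chronic signaling, and highly activated aged cells may differentiate beyond your gate. Support is thin, from a single line, so check yours. Compare fresh young and aged cells for phospho-p65, Il6 transcripts and surface IL-6R and TLR4, and let those decide the cross. Before explaining the GFP, test induction with LPS plus Pam3CSK4 and serially plate positive and negative stem cells. Normal induction with a bigger replating deficit in aged positives would support their loss.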